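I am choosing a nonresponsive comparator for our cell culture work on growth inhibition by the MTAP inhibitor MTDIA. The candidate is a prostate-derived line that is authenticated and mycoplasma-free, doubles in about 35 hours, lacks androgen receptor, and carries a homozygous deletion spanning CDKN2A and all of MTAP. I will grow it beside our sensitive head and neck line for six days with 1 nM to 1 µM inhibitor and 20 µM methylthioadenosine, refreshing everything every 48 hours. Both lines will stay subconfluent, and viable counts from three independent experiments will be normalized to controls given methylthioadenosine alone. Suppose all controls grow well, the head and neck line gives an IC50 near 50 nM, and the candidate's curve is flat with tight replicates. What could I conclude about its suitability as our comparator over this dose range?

A flat curve can come from inactive compound, but an IC50 near 50 nM in the head and neck line, run alongside, would show that your inhibitor and dosing work. Refreshing every 48 hours limits depletion. Slow growth can also hide a cytostatic effect, but six days allows your candidate about four doublings, and subconfluent cultures have room to reveal a difference. Direct viable counts with tight replicates should detect any substantial inhibition.

The deletion gives you a good reason to expect no response. MTDIA acts by preventing MTAP from breaking down methylthioadenosine, and these cells have no MTAP to inhibit. Because the whole gene is missing from both copies, residual enzyme is not a serious possibility. Authentication and the mycoplasma result also make contaminating cells or microbial enzymes unlikely contributors.

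Could the added methylthioadenosine already be suppressing the candidate so strongly that nothing further could show? Cells lacking MTAP cannot clear it normally, so that matters here. However, your controls receive the same 20 µM and grow well, leaving plenty of growth to inhibit. Serum can supply some MTAP activity, and blocking it might increase the cells' exposure to methylthioadenosine. If that mattered for growth under your conditions, though, it would bend the curve, and you are supposing a flat one.

The prostate origin, absent androgen receptor and CDKN2A deletion would complicate an attempt to prove that MTAP alone explains the difference between the lines. Your choice requires less than that. You need a growing line that does not respond under conditions in which the sensitive line does, and none of those features undermines that observation. The candidate would not represent resistance in cells that retain the target, but it need not do so for this purpose.

With those results, I would confidently accept it as a nonresponsive comparator from 1 nM to 1 µM under your six-day conditions, which extend to twenty times the sensitive line's IC50. Describe it as MTAP-deleted and go ahead with the design as it stands.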